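When does finding a marker mean finding its owner? Several genes signal that gut bacteria can convert bile acids. In people with short bowel syndrome, most of them turn up even when the products are nearly absent, probably because other bacteria carry similar genes.

Retinal cultures pose a similar problem. A neuronal protein is stained to measure axon growth, but after interrupted blood flow, more support cells crawl out and some stain too. Each marker credits its usual owner with a contribution from elsewhere.

Exercise.

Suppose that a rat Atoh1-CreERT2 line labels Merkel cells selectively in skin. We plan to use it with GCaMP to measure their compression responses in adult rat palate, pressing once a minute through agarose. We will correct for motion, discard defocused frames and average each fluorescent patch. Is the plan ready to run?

Solution. The label's exclusivity comes from a different tissue, and each new tissue offers new cells that might share it. Any labeled neighbours would, like the retinal support cells, add their signal to the intended population's. Motion correction cannot remove real responses from the wrong cells.

In mouse oral epithelium, Atoh1-CreERT2 can label mostly non-Merkel cells, which also respond to compression, and VGLUT3-Cre is the better choice. Neither finding is assured in rats, so the plan needs a check first. Stain palate whole mounts for GFP and keratin 8. Nearly all the label should be keratin 8 positive; otherwise, validate another driver. Then measure individual cell bodies and exclude irregular patches.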